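How much you find in one place depends on both comings and goings, so it makes an unreliable measure of activity. Take LC3, a marker of cellular recycling. Recycling generates it but also breaks it down. Where the process is already busy, a drug that stimulates it further can make the marker fade, and good drug gets rejected.

Or take the fat transporter CD36. Stain its surface pool on chilled abdominal macrophages, and the dimmer subset turns out to absorb more fat, possibly because it moves transporter out from inside when warm. The mechanisms differ, but each snapshot ranks activity backwards.

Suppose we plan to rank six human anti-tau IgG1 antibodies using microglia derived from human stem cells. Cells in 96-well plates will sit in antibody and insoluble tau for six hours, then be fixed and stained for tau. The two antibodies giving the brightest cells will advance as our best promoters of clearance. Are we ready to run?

We have another snapshot of something on the move. If our treatments change how fast it leaves, the slowest disposal can look like the best delivery. Tau, like LC3, is consumed by the process we want to encourage, and, as with CD36, our dimmest cells might be our busiest.

In primary mouse microglia given low-dose tau, Fc-competent IgG1 can reduce staining to roughly half of control. Without Fcγ receptor binding it roughly doubles, probably through poor degradation. For human cells that is only grounds for suspicion, since other cells and isotypes can show increases.

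So establish the direction first. Run a time course with a candidate, its effectorless variant and a matched isotype. Add titrated bafilomycin an hour beforehand to parallel wells, with and without antibody, since it also blocks basal degradation. If the candidate lowers tau, and both disabling its Fc and inhibiting lysosomes restore the signal, rank your six by tau lowering.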